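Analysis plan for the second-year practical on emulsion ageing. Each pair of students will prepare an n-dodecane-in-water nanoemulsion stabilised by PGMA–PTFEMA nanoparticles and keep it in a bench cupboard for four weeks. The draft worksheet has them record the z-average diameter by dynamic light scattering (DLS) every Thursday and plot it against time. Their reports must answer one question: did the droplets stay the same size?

Overlay volume-weighted size distributions from analytical centrifugation, measured in replicate on preparation day and in week four. Students will look for a shift, a coarse tail or a second peak, and tabulate each distribution's mean and standard deviation. This particular emulsion coarsens by Ostwald ripening over a month, and its DLS polydispersity roughly doubles, yet the z-average somehow stays almost level. The Thursday plot alone would therefore give the wrong answer. We will base the verdict on the overlays, counting any broadening beyond replicate scatter as change.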